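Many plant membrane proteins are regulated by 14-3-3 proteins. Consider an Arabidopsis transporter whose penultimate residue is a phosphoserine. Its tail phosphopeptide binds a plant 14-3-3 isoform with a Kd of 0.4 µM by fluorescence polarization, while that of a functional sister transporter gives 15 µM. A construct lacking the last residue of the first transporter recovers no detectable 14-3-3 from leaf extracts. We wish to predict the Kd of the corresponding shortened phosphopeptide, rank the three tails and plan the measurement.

A band in an extract pull-down is the product of two events. The tail must carry a phosphate, and 14-3-3 must then bind it. With partner in excess at concentration P and a phosphorylated fraction f, occupancy is approximately f × P/(Kd + P). The last residue can serve both the kinase and 14-3-3, and a loosely bound tail may be more exposed to phosphatases. Moderate losses in both terms can therefore erase the band. Synthesis fixes f near one, so predicting peptide behaviour from the missing band can overestimate Kd tenfold or more.

Begin instead with the parent's Kd and multiply by roughly 3 to 25. This gives about 1 to 10 µM, placing the deletion between its parent and the functional sister. The multiplier rests on little evidence and is only a starting guess for plants.

To test it, titrate about 10 nM labelled phosphopeptide with 14-3-3 from 1 nM to about 100 µM, including an unphosphorylated control. Start with an isoform that binds the parent strongly. Fit signal = baseline + amplitude × P/(Kd + P), and add points around the fitted Kd. Measure all three tails by the same technique.

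Next, measure phosphorylation independently. Compare parent and deletion in a short kinase reaction, because a long one lets a poor substrate catch up. Estimate f in leaves on a phosphate-affinity gel, with phosphatase-treated and serine-to-alanine controls. If another phosphosite lies immediately upstream, compare singly and doubly phosphorylated peptides, since the extra phosphate can greatly weaken binding.

Finally, use the sister as a benchmark. If the deletion binds at least as tightly, affinity alone does not explain its failure in leaves, and phosphorylation and other partners need examining.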